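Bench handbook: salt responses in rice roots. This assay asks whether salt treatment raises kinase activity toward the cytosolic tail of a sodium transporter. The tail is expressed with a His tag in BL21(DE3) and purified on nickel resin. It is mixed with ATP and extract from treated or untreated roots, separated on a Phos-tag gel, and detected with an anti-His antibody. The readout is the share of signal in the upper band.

1. Test every new preparation with and without phosphatase, on both Phos-tag and standard gels. The bacteria may have phosphorylated the tail even though it is not a kinase, so an upper band need not come from the roots. Evidence on frequency is scant. If no Phos-tag-specific band responds to phosphatase, go to step 4.
2. Strip the phosphate, unless your kinase requires priming. Use untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂ at 37 °C, for as long as a pilot shows the band declining. Background left in place shrinks the apparent fold response to salt.
3. Repeat the nickel purification so that phosphatase cannot undo the kinase's work. Dialyze into assay buffer free of phosphate and EDTA, then check for residual shift.
4. Use one batch throughout, including a tube without extract and a complete reaction stopped immediately. These establish where the substrate started.
5. Compute upper/(upper + lower) and subtract the time-zero value. Compare these gains between treatments on one gel, because only the gain reflects the root extract.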